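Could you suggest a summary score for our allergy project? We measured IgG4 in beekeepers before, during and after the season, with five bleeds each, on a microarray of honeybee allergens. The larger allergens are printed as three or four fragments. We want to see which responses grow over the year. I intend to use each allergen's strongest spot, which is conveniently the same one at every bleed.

That spot may already be at its limit before the season, winning every time while hiding growth elsewhere. Check first by correlating fragment pairs across each keeper's bleeds, averaging over pairs and keepers, and plotting every fragment against time. If the strongest stays high and flat while others change, score the allergen as the mean of all its normalised log signals. Include the strongest spot, which may carry a real response, and use identical fragments throughout. If the fragments move in parallel, your original score will serve.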